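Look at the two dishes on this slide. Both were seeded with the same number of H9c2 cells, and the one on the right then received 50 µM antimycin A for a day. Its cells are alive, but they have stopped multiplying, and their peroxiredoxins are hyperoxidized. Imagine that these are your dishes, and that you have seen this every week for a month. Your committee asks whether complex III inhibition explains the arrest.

You cannot answer until you change the lot. Antimycin comes from fermentation, and one lot may halt these cells while others give similar oxidation and almost normal growth. Weekly repeats preserve a bottle's quirks, and a saturating dose may expose extra activities. So put about three lots, from two or more suppliers, beside vehicle in every experiment. Count nuclei, measure EdU and oxygen consumption, and report each lot separately. Credit complex III only when all agree at doses that stop respiration. If cells divide through a sustained block, that block alone is insufficient.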